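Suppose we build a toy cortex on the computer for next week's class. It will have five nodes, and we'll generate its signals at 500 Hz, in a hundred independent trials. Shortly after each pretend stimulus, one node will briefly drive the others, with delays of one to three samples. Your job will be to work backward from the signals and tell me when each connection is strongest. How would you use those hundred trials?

You may remember that fitting a General Linear Kalman Filter to all trials at once can hide the driver. That happens with typical constants in evoked rat EEG sampled at 1000–2000 Hz. But look at what we're generating: a small network at 500 Hz, with independent trials and delays that three lags will cover. Under those conditions the joint fit times peaks accurately, while single-trial fits respond more sluggishly. So choose order three, set both adaptation constants to 0.02, fit the trials together, and read your peak times from the squared partial directed coherence.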